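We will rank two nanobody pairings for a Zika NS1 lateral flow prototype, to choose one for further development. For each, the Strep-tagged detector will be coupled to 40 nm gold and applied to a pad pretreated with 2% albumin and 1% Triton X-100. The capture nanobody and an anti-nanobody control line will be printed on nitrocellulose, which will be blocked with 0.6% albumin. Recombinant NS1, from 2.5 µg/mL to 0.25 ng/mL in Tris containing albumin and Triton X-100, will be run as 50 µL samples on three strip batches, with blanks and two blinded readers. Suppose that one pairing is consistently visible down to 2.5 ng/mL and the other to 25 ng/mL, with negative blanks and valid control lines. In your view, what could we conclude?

The comparison is well matched to its purpose. Both pairings use the same gold size, pad treatment, membrane blocking, buffer, antigen and sample volume. Three strip batches guard against one unusually good preparation, and blinded readers limit bias in calling faint lines. Negative blanks show that the conjugates are not producing test lines without antigen, while valid control lines confirm release and flow.

The point most worth weighing is that the pairings might differ in how well their nanobodies tolerate coupling to gold or adsorption to nitrocellulose, so the strips may not rank them by affinity. That would matter if you were making a claim about binding strength. You are choosing reagents for a strip, however, and working well on those surfaces is part of the performance you want. Recombinant antigen in buffer is likewise a reasonable basis for this early choice, with clinical samples and other flavivirus NS1 proteins belonging to the next stage.

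The gap is large enough to act on because it holds across batches and readers. Its exact size depends on the dilution spacing, since each true threshold lies between the last visible concentration and the next one down.

You could conclude that the first pairing is roughly ten times more sensitive in this format, with a visual detection limit of 2.5 ng/mL against 25 ng/mL for recombinant NS1 in buffer. Take that pairing forward.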